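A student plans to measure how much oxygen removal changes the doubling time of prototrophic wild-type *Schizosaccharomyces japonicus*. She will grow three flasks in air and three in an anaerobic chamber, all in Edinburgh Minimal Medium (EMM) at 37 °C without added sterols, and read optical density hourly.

**1. Would flat chamber curves show that this yeast needs oxygen?**

No. It grows anaerobically without added sterols, and can approach its aerobic rate in EMM at 37 °C. However, anaerobic EMM works in some laboratories and fails in others, for unknown reasons.

**2. What should she run first?**

She should pilot replicate anaerobic cultures at 37 °C in EMM and yeast extract with supplements (YES), alongside aerobic EMM. After overnight growth in air, each anaerobic line needs a preculture in its own oxygen-purged medium, passaged as exponential phase ends. Only growth after passage counts. Viable *S. pombe*, treated identically in both media, should stop after a few divisions. Otherwise, she checks for oxygen and repeats.

**3. How does she choose her medium?**

She keeps EMM if growth persists. Failure that extends to YES or aerobic EMM calls for checking strain, media and setup. If only anaerobic EMM fails, even in preculture, she switches to YES or buffered, supplemented yeast nitrogen base. Both work at 30 °C, so she confirms growth at 37 °C and uses her choice for all six flasks.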